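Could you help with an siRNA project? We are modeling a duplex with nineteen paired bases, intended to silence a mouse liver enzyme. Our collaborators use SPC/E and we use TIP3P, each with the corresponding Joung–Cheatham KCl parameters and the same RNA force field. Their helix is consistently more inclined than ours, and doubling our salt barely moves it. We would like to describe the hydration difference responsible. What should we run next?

Trade ion parameter files with your collaborators and rerun, each keeping your own water. Their potassium has a smaller radius parameter and a deeper well, and it tends to occupy the major groove and phosphates more. That probably explains more of the disagreement than hydration does. Your salt test cannot exclude it, because inclination plateaus with added salt while remaining sensitive to the kind of ion model.

Agree on one box size and ion count for the two original and two crossed setups. Run replicates of about a microsecond, and analyze the central fifteen pairs.

Calculate how much inclination falls when they adopt your ions and how much it rises when you adopt theirs. Average those numbers for the ion contribution, and assign the remaining gap to water. Unequal changes beyond replicate scatter indicate a water–ion interaction.

Next, histogram each K⁺ ion's distance to its nearest RNA atom and count those inside the minima near 3.5 and 6.3 Å. Binding should move with the traded file if this explanation holds. It has little testing across duplexes, so that check matters. Keep the crossed setups for diagnosis only.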